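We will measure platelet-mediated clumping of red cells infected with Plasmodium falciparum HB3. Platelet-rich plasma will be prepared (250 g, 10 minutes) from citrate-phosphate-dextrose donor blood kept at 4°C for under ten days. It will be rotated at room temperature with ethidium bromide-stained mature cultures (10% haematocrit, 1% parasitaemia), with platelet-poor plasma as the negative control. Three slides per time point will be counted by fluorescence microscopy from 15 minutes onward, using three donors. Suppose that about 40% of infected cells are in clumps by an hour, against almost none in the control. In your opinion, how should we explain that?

Let's start with what we actually count: fluorescent, parasite-containing cells stuck together. Ethidium bromide tells us which cells are infected, but not what holds them together. So what would we see if infected cells had no affinity for platelets at all?

They might still form rosettes, or be agglutinated by donor antibodies. But rosettes mostly contain uninfected cells, and both processes should also occur in platelet-poor plasma from the same donor. That control is almost empty, so neither can account for much of our 40%.

We might worry more about the cold storage. Chilling partly activates platelets and changes their surface, so they could aggregate and trap passing cells, which the platelet-poor control would miss. But only one red cell in a hundred is infected. Indiscriminate trapping would give masses of unstained cells with an occasional fluorescent one, and roughly 40% of all the red cells would have to be caught to match our figure. Clumps made mainly of infected cells require selective adhesion, and we can see that difference on the slides we already have.

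Could storage create that selectivity? It could raise surface P-selectin or reduce the platelet yield, shifting the rate and size of clumping. However, CD36, the main receptor involved, is already abundant on resting platelets and persists in storage, and HB3 can bind it. Storage may therefore affect the exact percentage, but it is unlikely to have produced the phenomenon.

So we should read this as real platelet-mediated clumping. Platelets bridge mature infected cells, most probably through parasite PfEMP1 binding platelet CD36, and rotation at 10% haematocrit provides enough collisions for substantial clumping within an hour. We can report 40% as the value under these conditions, stating the storage time. We would need CD36 blockade to name the receptor firmly, but the conclusion that platelets mediate the clumping stands.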